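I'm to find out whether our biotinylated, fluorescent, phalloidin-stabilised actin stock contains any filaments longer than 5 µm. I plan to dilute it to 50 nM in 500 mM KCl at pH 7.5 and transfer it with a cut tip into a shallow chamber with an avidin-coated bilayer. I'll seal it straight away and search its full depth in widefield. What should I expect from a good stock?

Most people would worry about depolymerisation on dilution, but the phalloidin takes care of that.

What catches my eye is a background ingredient that outnumbers my sample ten million to one. At such odds, feeble side effects become important. Pyridine used as a solvent, for instance, can attack a reactive sugar and divert it from the intended coupling.

Salt can interfere where binding relies on opposite charges. Avidin captures actin rapidly at 50 mM KCl and barely at 1 M, probably because their attraction is screened, so my surface may well be sparse. But that could mislead me only if I counted attached filaments or washed the others away. I'm doing neither, and a long filament answers the question wherever it floats.

From a good stock I expect long filaments, many perhaps drifting or waving. I'll keep the buffer, use short exposures, and measure those lying in focus.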